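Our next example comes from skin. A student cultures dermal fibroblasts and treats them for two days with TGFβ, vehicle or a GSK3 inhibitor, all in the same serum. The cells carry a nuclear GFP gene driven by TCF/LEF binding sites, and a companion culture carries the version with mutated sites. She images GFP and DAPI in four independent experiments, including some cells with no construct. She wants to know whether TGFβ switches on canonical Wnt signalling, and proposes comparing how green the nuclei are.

Can she trust nuclear brightness? Recall when you cannot. If you stain for β-catenin itself, TGFβ can increase the signal all over a fibroblast, even the dephosphorylated "active" form, without turning on Wnt transcription. There you divide each cell's background-corrected nuclear signal by its background-corrected cytoplasmic signal, to separate enrichment from accumulation.

But look at what is glowing in her dish. It is GFP, made when TCF/LEF-dependent transcription occurs. Extra β-catenin that drives no transcription makes no extra GFP. And this GFP goes to the nucleus whatever the pathway is doing, so its amount is what matters. Her proposal is right, and she can proceed in the ordinary way.

First, she confirms that the imaging settings were identical across conditions and that no nuclei are saturated. Second, she outlines nuclei on DAPI, so that dim cells are counted as fairly as bright ones. Third, she measures mean GFP in each nucleus and subtracts the background from cells with no construct. Fourth, she summarises each condition within each experiment. Fifth, she compares TGFβ with vehicle, paired by experiment, which gives her four pairs however many cells she imaged.

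Finally, she reads her controls. The GSK3 inhibitor should clearly brighten the reporter nuclei, or a negative result tells her little. The mutated reporter should stay level, or something besides TCF/LEF is affecting GFP. With those controls in order, greener nuclei after TGFβ support activation, and unchanged nuclei mean that she detected none at two days. A weak or brief response could still have escaped her.

Don't assume which answer she will get. Laboratories have reached different conclusions about TGFβ and Wnt, so test it in whichever cells you use. AXIN2 expression makes a convenient second check.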